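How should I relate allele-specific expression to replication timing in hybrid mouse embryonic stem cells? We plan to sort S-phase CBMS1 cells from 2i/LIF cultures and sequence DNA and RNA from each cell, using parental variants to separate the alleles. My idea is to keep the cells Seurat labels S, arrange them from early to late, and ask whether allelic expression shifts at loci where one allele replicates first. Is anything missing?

Best answer: Remove the label filter, because it would undermine everything after it. Seurat's defaults call most DNA-verified S-phase CBMS1 cells G1 when they are scored alone. The few S calls are early S, and the few G2/M calls are late S. You would be looking for allelic shifts in a small, early slice of replication.

Your paired DNA offers a workable way to order the cells:

1. Aim for about four million DNA reads per cell, counted in 40–80 kb bins.
2. Call replicated regions by copy number against G1 controls, excluding X and abnormal chromosomes.
3. Calculate the percentage of each genome replicated, and order the cells that fall within 10–90%.
4. If you also want RNA progression markers, fit each gene's log expression against that percentage with a generalized additive model, using a false discovery rate cutoff of 0.01–0.05.

Such markers order cells within S, but they aren't established as a way to correct phase labels. Select your cells by DNA, and compare allelic expression with allelic replication along the measured percentage.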